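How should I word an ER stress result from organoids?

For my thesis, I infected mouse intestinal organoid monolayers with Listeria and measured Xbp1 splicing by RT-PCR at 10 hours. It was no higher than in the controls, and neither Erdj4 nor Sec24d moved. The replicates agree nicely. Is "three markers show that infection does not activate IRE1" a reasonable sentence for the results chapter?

**Top answer:** Your data support "splicing was not induced, and IRE1 status is undetermined." Both target genes rely on spliced Xbp1, so your three markers amount to one. All need RTCB to ligate the RNA that IRE1 cuts, whereas IRE1's signal through TRAF2 to JNK does not. Salmonella can lower RTCB in HeLa cells while that kinase signal is on. Findings differ among labs, and Listeria in organoids may be another story, so test it directly.

Repeat the infection with harvests at roughly 1, 4, 8 and 20 hours, protecting the lysates with phosphatase inhibitors. Above all, include the earliest point. Probe for phospho-IRE1 (Ser724) and total IRE1, then work out (infected phospho/total) ÷ (time-matched mock phospho/total). Assess RTCB, JNK phosphorylation and splicing alongside. Knock down IRE1 both to authenticate the band and to see whether the JNK response requires it.

A repeatable increase beyond replicate noise supports active IRE1, though it does not prove RNA cleavage. Give kinase signalling and splicing a sentence each in your chapter.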